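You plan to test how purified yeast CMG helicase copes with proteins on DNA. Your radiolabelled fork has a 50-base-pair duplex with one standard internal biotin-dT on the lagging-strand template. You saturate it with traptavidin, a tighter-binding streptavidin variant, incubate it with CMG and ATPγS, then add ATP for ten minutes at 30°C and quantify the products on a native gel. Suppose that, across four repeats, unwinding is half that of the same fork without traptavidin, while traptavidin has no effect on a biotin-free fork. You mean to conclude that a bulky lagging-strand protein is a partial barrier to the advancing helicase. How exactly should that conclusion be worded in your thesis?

The gel reports how much labelled DNA ends up separated, whereas the proposed conclusion concerns one particular event along the way. The fork first binds traptavidin, then recruits CMG in ATPγS, and only afterwards is unwound. A loss at any stage could halve the final product, and four repeats establish its reproducibility without locating it.

The biotin-free control deals well with free traptavidin inhibiting the enzyme or introducing a contaminant. The biotin modification itself is present in both arms of the main comparison, so it does not explain the difference. A tetramer could bridge forks, but saturation should favour one fork per tetramer. Traptavidin's slow dissociation also makes it unlikely that the unwound half simply represents forks that spontaneously lost their block.

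Loading is harder to dismiss. Traptavidin is already attached when CMG arrives, and the entire duplex is only about 17 nm long. Depending on the biotin's position, a tethered protein could interfere with this large helicase engaging the junction productively. Forks that never acquired an active CMG run in the same substrate band as forks on which it stalled. The biotin-free control cannot distinguish them because it places no protein on the DNA. Half as many productive starts followed by unhindered bypass would give exactly your result.

After ATP addition, a pause, helicase release or reannealing behind a delayed helicase could each reduce the yield. A single ten-minute measurement separates none of these, and it does not show that half the encounters fail.

Write: “Traptavidin bound to the lagging-strand template before CMG loading reduced the unwound product at ten minutes by approximately half. This is consistent with a partial barrier to progression, but the assay does not distinguish that from reduced productive loading.” I am confident in this wording. Impaired loading is an unproven risk, but it prevents attributing the effect specifically to the advancing helicase.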